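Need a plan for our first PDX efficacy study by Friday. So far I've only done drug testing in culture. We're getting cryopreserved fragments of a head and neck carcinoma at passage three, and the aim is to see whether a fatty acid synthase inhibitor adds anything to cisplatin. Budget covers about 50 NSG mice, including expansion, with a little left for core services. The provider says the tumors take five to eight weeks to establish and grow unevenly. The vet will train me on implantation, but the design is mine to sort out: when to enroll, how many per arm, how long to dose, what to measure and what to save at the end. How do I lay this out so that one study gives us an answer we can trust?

I'd run four arms, weighted toward your main comparison: twelve mice each for cisplatin and the combination, and six each for vehicle and inhibitor. Expand in five mice, then implant fresh 2 to 3 mm fragments into one flank of 45, expecting about 36 usable tumors. Allow five to six months.

Enroll each mouse when its growing tumor reaches 150 to 200 mm3, randomizing in blocks balanced for size and donor. If take is poor, protect the two main arms.

Dose for four weeks, with matching vehicles. Start around 2 to 3 mg/kg cisplatin intraperitoneally weekly, with saline support because NSG mice are sensitive, and use a published regimen for your inhibitor. Both can cause weight loss, so check combination tolerability in three spare mice during expansion, even if that means fewer implants.

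Measure tumors blind twice weekly, weigh daily, and agree on humane endpoints with the vet. Prespecify growth rate for combination versus cisplatin as primary, using a mixed model on log volume. Twelve per arm detects about 1.2 standard deviations at 80% power, so a modest benefit could be missed.

Harvest at a fixed interval after the last dose, and weigh tumors after draining any fluid. Save plasma, fix a complete cross section for H&E, Ki-67 and cleaved caspase-3, and snap freeze some tumor for drug levels and malonyl-CoA to show target engagement. Fluid, necrosis or stroma may hide cell loss from calipers, so plan a secondary endpoint in case composition differs between arms on H&E: drained weight times the fraction of each whole section that is non-necrotic, pan-keratin-positive cancer, scored blind.

Bank viable donor fragments, and confirm human carcinoma and FASN expression before passaging.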